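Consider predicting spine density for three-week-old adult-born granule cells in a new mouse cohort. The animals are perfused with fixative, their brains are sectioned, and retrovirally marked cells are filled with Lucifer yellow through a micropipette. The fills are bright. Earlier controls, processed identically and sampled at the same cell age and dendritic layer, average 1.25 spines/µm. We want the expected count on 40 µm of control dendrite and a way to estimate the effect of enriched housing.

Let D be density in the living animal, s the fraction of spines remaining through fixation, and p the fraction detected. The expected count along length L is N = D × s × p × L. A reference density B therefore predicts a new density of B × (s_new/s_ref) × (p_new/p_ref).

The first ratio matters when immature granule cells are patched and filled in living slices and then compared with perfused tissue. Counts can be lower by nearly half, perhaps through retraction, and better detection cannot restore missing spines.

Here, fixation precedes both sectioning and filling, so no living dendrite meets a blade or pipette. The reference was also processed identically, making s_new/s_ref equal to 1. With the same dye at comparable brightness, p_new/p_ref is also 1.

The ordinary prediction follows: N = 1.25 × 40 = 50 spines, subject to biological and sampling variation. No scaling is needed. Calculate count divided by length for each cell, average within mice, and compare enriched animals directly with their concurrent controls.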